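Anyone blotting for the active, phosphorylated form of the enzyme AKT would assume that total AKT makes a steady yardstick. Yet long exposure to certain inhibitors can lower the total, for unknown reasons. Halve it, and the phosphorylated fraction doubles without any rise in phosphorylated protein.

Yeast geneticists score DNA repair by dividing colonies from a cut plasmid by colonies from an intact one. In one helicase mutant the intact control can fail, probably because it carries telomere repeats, and repair is overstated. Both measurements credit the sample with something that happened to its reference.

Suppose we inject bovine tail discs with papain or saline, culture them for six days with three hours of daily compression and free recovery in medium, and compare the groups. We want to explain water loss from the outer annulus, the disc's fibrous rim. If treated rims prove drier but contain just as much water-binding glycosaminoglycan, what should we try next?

Here too, the finding assumes a motionless reference, and any rise in it will read as a fall in the sample. Like total AKT and the intact plasmid, the saline discs go through the experiment themselves. If they gain water, further matrix assays could be chasing a loss that never occurred.

Control outer annulus can indeed swell beyond its fresh water content while papain-treated tissue stays near it. Laboratories differ on this, so test it next. Randomize each tail's discs among saline, papain and a day 0 group sampled at dissection. Wash them alike, weigh about 50 mg of outer annulus immediately, and freeze-dry to constant mass. Call it dehydration if treated tissue falls below day 0. If only the controls have moved, report that treated discs lacked the swelling caused by culture.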